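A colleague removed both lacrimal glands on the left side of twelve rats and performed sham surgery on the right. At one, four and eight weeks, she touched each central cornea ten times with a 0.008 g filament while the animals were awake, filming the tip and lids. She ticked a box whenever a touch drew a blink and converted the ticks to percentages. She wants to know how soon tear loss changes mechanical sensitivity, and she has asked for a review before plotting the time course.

Each tick can arise from a blink while the filament presses or from a blink just after it lifts. A week after excision, when epithelial nerves are depleted, an eye can respond less than sham to pressure yet blink often on release. Her ticks merge these events, so a reduced response could be plotted as hypersensitivity. She should rescore the videos with the groups concealed.

1. Mark the frames where the tip meets and leaves the cornea, and check that hold times were consistent. A fixed interval after contact will not do, because a short press lets release blinks into it.
2. Record a pressure blink when closure begins between those frames, even if it dislodges the filament.
3. Record a release blink when a new closure begins just after removal. Half a second is an untested starting window. She should settle it on blinded pilot clips so that spontaneous blinks rarely enter.
4. Label each touch as pressure only, release only, both or neither.
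5. For N valid touches per eye, calculate sensitivity as 100 × (pressure only + both) / N and the release-only score as 100 × release only / N. Add them for the combined score, and plot all three at each week.
6. Confirm that sham eyes respond to about half the presses. Compare responses with equally long unstimulated windows, since dry eyes blink more anyway.

If sensitivity falls while the combined score rises, she should report reduced pressure responses with increased release blinking, alongside epithelial nerve density if available. Spontaneous blinking and capsaicin responses cannot settle the matter, as both can rise while pressure responses fall.

Evidence for this reversal is thin, and later weeks may show a true rise in pressure responses, so each visit needs its own comparison. The link to nerve loss is correlational, and release blinks should be called neither pain nor artifact.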